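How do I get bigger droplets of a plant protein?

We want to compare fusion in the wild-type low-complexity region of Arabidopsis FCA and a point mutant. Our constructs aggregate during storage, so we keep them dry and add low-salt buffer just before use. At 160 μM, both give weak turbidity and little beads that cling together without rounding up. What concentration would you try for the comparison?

**Best answer:** Most people would double the protein, taking weak turbidity to mean that phase separation has barely begun. With a sticky domain dissolved from powder, you may already be too high. Growth can halt at beads that scatter poorly and never merge.

Mix a fresh sample with an equal volume of its buffer and observe it for several minutes. If the beads enlarge or the haze deepens, keep going down. For each construct, locate the lowest droplet-forming concentration and test successive doublings. Equalize final pH, since powder can carry acid, and image after the same delay. Pick by diameter and the proportion of contacts that fuse, then compare the constructs at a shared concentration if their windows overlap.

Clinging beads are not necessarily aggregates. Run thioflavin T alongside and record during its lag phase. RNA can help fusion, but would complicate your comparison.

Support for this behavior is thin and comes from another protein. If your droplets simply grow and keep fusing as concentration rises, trust that result.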